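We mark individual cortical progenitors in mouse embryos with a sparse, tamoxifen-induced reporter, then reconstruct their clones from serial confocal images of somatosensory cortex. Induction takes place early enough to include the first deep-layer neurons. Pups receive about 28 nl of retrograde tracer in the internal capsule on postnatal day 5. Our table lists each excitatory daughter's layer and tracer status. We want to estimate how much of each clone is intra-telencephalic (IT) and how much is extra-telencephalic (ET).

Let a clone contain N neurons, of which I are IT. If the capsule injection labels a fraction s of the others, the unlabeled share is

I/N + (1 − s)(1 − I/N).

The second term is the error made by calling unlabeled cells IT. Such injections mainly capture neurons born on embryonic day 13.5. For the non-callosal cohort born on day 12.5, s approaches zero, so nearly all appear IT. Clones can then falsely seem to produce IT neurons first.

Now suppose a tracer labels a fraction c of IT neurons and almost nothing else. The labeled share is cI/N, and s disappears. Callosal tracing provides this specificity. Raising c requires filling the tract before transient IT axons are pruned.

Therefore, saturate the corpus callosum on postnatal day 5 with 0.5% fluorescent cholera toxin B, using about 460 nl at each of two sites. On day 10, divide labeled daughters by all excitatory daughters in each opposite-hemisphere clone.

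Deep-layer completeness remains uncertain, so reject brains with sparse upper-layer labeling. Report cells missed by both routes separately, and test them for TLE4.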